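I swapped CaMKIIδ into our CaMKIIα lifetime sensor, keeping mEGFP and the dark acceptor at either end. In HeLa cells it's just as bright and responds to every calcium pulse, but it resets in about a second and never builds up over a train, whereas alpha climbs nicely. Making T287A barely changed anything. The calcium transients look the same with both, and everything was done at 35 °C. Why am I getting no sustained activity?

Most likely T287 phosphorylation isn't accumulating, so your sensor just follows calmodulin binding, which would explain why T287A changes little. I'd check assembly first, since phosphorylation needs neighboring subunits. Tags that alpha tolerates can disrupt beta holoenzymes, and possibly delta's. Alternatively, delta may be dephosphorylated faster, or the sensor may miss its autonomous state.

Run cleared lysates on Superose 6 with GFP detection, alongside singly tagged delta and your alpha sensor. Later peaks suggest poor assembly, provided a blot excludes cleavage. If so, lengthen the linkers, move a tag or coexpress untagged delta, then repeat sizing and imaging.

If assembly is normal, blot for phospho-T286/287 before and immediately after a train, alongside alpha and T287A, with and without brief 50 nM calyculin A pretreatment.

If calyculin restores buildup, phosphatases are winning, possibly real delta behavior, so try longer or faster pulses. If phosphorylation stays absent, sequence the construct and check the splice variant and hub. If it persists without calyculin, suspect the readout. A T287D sensor with an unchanged resting lifetime would support that, and I'd then move the acceptor into the variable linker.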